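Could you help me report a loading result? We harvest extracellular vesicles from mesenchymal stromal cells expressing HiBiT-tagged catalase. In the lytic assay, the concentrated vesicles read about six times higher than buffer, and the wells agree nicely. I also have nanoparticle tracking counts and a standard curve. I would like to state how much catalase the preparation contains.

Converting that reading directly could count light from the vesicles themselves as catalase. Untagged MMLV/VSV-G particles can give signal that buffer and conditioned medium miss. Whether vesicles do is unknown, so check yours.

Process three independent batches with untagged catalase identically, count them, and assay them beside your sample. Using buffer-subtracted readings in the linear range, scale each untagged signal to your sample's particle count and subtract their mean. Quantify the remainder only if it exceeds three standard deviations of those scaled controls. Otherwise, report catalase as undetected above vesicle background.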